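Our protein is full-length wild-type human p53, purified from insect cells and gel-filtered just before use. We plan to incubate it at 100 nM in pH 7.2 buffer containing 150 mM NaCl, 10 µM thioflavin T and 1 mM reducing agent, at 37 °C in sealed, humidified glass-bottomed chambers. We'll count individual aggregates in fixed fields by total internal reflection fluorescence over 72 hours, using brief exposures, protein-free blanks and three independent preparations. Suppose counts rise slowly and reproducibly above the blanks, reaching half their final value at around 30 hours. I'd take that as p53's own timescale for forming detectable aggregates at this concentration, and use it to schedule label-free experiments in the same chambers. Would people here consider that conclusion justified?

I am counting objects that reach the glass and light up with thioflavin T, so I need to work out what sets their rate of appearance. Fresh gel filtration limits starting seeds, sealing limits evaporation, and brief exposures limit photodamage. The blanks cover dye-only particles. Glass may promote aggregation, but the later experiments use the same chambers, so that effect should carry over.

The dye will not carry over. Thioflavin T earned its reputation as a passive reporter with amyloid proteins at micromolar concentrations, assembling into ordered fibrils. Here there are a hundred dye molecules per p53 chain. That ratio doesn't establish binding, but even a weak site with a dissociation constant of 100 µM would be about 9% occupied, and a 1% dye impurity would be equimolar with the protein. Binding to partly unfolded p53 could speed or slow assembly. Neither blanks nor independent preparations would reveal this, because every protein sample contains dye.

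The method also assumes that aggregates become bright as they form. That is reasonable for amyloid fibrils, but p53's core is only marginally stable at 37 °C and can form poorly ordered aggregates. These might appear early and only slowly grow or rearrange enough to be counted. A label-free method could then see aggregation long before my counts rise.

Arrival at the surface may add another delay. A particle of 100 nm radius diffuses at roughly 3 µm² per second, taking about two days to travel a millimeter. Depending on chamber depth, rapid aggregation followed by slow deposition could give a reproducible 30-hour midpoint.

I would therefore read 30 hours only as the half-time for dye-positive objects to accumulate on this glass with dye present. Before scheduling around it, I would run one pilot using the intended label-free readout in matched chambers with and without thioflavin T, sampling from the first minutes through 72 hours, and take my schedule from the dye-free curve.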